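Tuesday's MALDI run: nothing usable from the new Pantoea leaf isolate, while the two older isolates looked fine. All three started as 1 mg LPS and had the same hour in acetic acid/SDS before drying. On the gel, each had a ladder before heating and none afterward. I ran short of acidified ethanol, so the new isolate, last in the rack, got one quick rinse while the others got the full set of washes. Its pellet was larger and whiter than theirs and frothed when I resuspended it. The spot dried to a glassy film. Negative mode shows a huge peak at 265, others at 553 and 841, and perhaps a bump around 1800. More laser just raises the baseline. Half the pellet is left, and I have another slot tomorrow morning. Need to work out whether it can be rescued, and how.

It can very likely be rescued, because this is leftover SDS from the skipped washes. The 265 peak is dodecyl sulfate, and 553 and 841 are its sodium-bridged clusters, spaced by 288. That also explains the bulky, frothy pellet and glassy spot. The lost ladder says hydrolysis worked, and the bump near 1800 may be suppressed lipid A, so there is no reason to heat it again.

My plan for today:

1. Make fresh acidified ethanol with 100 µL of 4 M HCl in 20 mL of 95% ethanol.

2. Dry the remaining material if it is wet, then disperse it fully in 0.5 mL of acidified ethanol with brief bath sonication. Spin at about 2,000 × g for 10 minutes, remove the supernatant, and repeat once.

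3. Wash three times with 0.5 mL of plain 95% ethanol to remove the remaining SDS and acid. The pellet should shrink a lot and may almost vanish, so I'll mark its position and save every supernatant.

4. Shake a speck in a little water. Lasting froth means more washing, although no froth doesn't prove it is clean. Then dry the pellet and store it at −20 °C.

Tomorrow I'll dissolve it in about 20 µL of chloroform/methanol/water (3:1.5:0.25) and spot it neat, 1:5 and 1:20 with the usual matrix, beside one of the older isolates. The diluted spots may look best if traces of SDS remain. I'll return to normal laser power, check 265 briefly, then acquire above m/z 1,000.

If the signal is still poor, I'll mix a little with the good sample. If that kills the good signal, suppression persists and I need another wash, so I'll bring both ethanol solutions. If the good signal survives, I have too little lipid A and should concentrate it and respin the saved washes. Failing that, I'll start again from 1 mg of LPS in 1% acetic acid without SDS, for one to two hours at 100 °C.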